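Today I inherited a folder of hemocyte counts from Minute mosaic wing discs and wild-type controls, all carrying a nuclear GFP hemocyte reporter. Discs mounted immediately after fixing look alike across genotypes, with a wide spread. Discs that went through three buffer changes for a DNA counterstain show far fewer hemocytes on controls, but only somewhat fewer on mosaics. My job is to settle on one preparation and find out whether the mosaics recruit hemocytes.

It is tempting to call the uneven loss a bias and use the untouched discs. That would probably discard the signal. Every disc collects a variable crowd of loosely attached hemocytes, while recruited cells seem to anchor themselves, so controls ought to lose more.

I should set this selection deliberately. After 30 minutes in 4% paraformaldehyde at room temperature, I will sample both genotypes and a known Myc recruiter at zero through five washes, each lasting 10 minutes in PBS with 0.1% Tween-20 on a slow rotator. I will include the complete counterstain procedure too. On the plot, I want controls low and tight while Myc discs remain populated, likely around three or four washes. If even Myc discs go bare, I have been too rough.

Then I will lock the conditions, test new larvae, and report wash-resistant counts with the wash details. Evidence is thinner for Minute than for Myc, and labs disagree, so I will also check for larger, flatter hemocyte nuclei on the unwashed mosaics.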